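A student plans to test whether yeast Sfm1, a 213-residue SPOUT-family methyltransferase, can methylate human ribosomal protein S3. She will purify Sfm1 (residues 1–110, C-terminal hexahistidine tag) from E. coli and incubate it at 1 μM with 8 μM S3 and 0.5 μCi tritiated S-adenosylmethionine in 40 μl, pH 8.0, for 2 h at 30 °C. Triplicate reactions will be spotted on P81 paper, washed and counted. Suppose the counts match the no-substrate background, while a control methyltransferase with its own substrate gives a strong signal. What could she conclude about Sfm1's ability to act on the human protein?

Consider what this polypeptide faces as it leaves the ribosome. It ends at residue 110, with 103 of its 213 residues missing. SPOUT enzymes bind S-adenosylmethionine in a trefoil knot formed by the C-terminal part of a domain roughly 150 residues long. This fragment stops before it can complete that knot, so even if it stays soluble and purifies well, it almost certainly enters the reaction unable to bind its methyl donor.

A hexahistidine tag or the loss of a few terminal residues would usually be tolerated, and any tag effect is minor beside the loss of half the protein. The control methyltransferase shows that the label, paper and counting work, but says nothing about whether her Sfm1 is functional.

She could therefore conclude nothing about whether Sfm1 can methylate human S3, because this construct would be expected to give background counts with any substrate, including yeast S3. She should purify full-length Sfm1, confirm that it methylates yeast S3, and test soluble human S3 alongside it. Only a negative result with that demonstrably active enzyme would suggest that the human protein is a poor substrate under these conditions.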